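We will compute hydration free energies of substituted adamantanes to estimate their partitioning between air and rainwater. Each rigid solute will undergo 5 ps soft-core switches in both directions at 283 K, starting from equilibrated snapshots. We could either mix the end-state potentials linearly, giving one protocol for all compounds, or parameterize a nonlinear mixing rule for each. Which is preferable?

Missed conformers would be the usual objection, but these solutes are rigid. My concern is how quickly their surroundings must move aside. A schedule that advances regardless of the system's response stores up strain, which is then released irreversibly. With linear mixing, water stays within the growing cage until late, inflating insertion work. Errors that grow with size could then pass for substituent effects on partitioning.

Take the second route, using enveloping distribution sampling on top of soft-core. Make its parameter s negative and let its offset E move, so that lagging configurations are coupled harder and the cavity opens sooner, with less dissipation.

For each compound, obtain the mean μ and standard deviation σ of the coupled-minus-decoupled energy in the decoupled (A) and coupled (B) states. Move E linearly from μ_A to μ_B. Use s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), tuning α from −10 by pilot dissipation. Count the offset's motion in the work, and add its final value to the A-to-B Bennett result.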